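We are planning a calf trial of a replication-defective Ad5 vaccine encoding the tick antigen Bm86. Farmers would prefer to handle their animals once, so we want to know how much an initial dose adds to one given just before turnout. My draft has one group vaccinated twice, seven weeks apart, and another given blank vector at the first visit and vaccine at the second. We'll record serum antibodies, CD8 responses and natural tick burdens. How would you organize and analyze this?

The most important change is to include calves that receive only buffer at the first visit. A farmer vaccinating once would never give blank vector beforehand, and doing so may alter the response. In mice, prior Ad5 usually lowers or erases antibody and CD8 responses to the antigen in a later Ad5 vaccine, making the first dose seem more useful than it is. For cattle, treat that as a risk to measure.

1. Allocate calves at random, balanced for age, among four treatments: two vaccinations (A), buffer followed by vaccine (B), blank vector followed by vaccine (C), and two buffer injections (D). Spread the treatments evenly across pastures.
2. Vaccinate A, B and C on the same day before turnout, so that time since the last dose is equal.
3. Draw blood for Bm86 antibodies and CD8 assays a fortnight later and at the end of grazing. Count ticks blind to treatment, and express protection as the reduction from D.
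4. Work out A−B for each outcome. This is the full return on the extra visit. Divide it into C−B, due to vector exposure, and A−C, due to Bm86 in the first dose.
5. Give C−B a confidence interval and test it in both directions for antibodies, CD8 cells and protection individually. Even in mice the findings differ from lab to lab, and CB6F1 mice show an unexplained increase in binding antibodies to Friend virus antigens.
6. Read a poorer result in C than in B as showing that your draft would have oversold the first dose, and a better one as showing the reverse. Treat the controls as nearly equivalent only for an outcome with measurable values and a narrow interval around zero.

Recommend the extra handling if A beats B by enough to cover its cost.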